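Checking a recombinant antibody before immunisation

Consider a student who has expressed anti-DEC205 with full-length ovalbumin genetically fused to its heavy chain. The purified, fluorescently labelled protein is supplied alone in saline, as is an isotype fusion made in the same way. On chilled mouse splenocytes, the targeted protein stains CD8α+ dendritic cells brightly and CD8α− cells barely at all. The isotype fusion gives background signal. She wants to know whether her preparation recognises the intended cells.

The customary approach is to compare staining with known receptor expression and confirm it by receptor blockade. Its weakness is that it credits binding to the antibody, although some cargoes attach to cells themselves. A chemically coupled minimal T-cell epitope can do this even on ice, as can coupled phosphorothioate CpG. Such constructs need a competition test for each cargo.

This student's antigen, however, is a full-length genetic fusion, and no oligonucleotide is attached. Neither source of extra binding is present, so the customary reading is sound.

She should titrate the protein, choose a subsaturating dose, and treat one aliquot with 100 µg/ml unlabelled anti-DEC205 for 15 minutes before staining. If median fluorescence falls to the level of the isotype fusion, she can report DEC205-specific binding. Free peptide and oligonucleotide competitors would add nothing, and there is no reason to redesign the protein.

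She can then immunise as planned, measuring uptake and T-cell priming against the isotype fusion, since staining alone does not establish how well a vaccine works.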